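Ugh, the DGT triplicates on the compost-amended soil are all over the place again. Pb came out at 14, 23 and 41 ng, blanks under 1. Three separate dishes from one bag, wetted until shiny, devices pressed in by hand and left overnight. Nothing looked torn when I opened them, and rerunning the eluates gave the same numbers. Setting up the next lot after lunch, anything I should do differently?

Yes, mix and wet one batch, then split it between the dishes. My best bet is patchy Pb and compost in the bag, with wetting by eye adding to it. Your blanks and reruns largely clear the devices and the ICP.

Sieve to 2 mm, crumbling the compost through rather than discarding it, and mix thoroughly. Add weighed water to about 100% of water holding capacity, or to a smooth paste if you haven't measured that, and note the amount. Compost keeps absorbing water, so a shiny surface can be too dry hours later. I'd make the paste after lunch, cover it and deploy tomorrow, remixing first. If the soil is air-dry, give it 48 hours.

The other likely cause is poor contact. Smear paste onto each window, then seat the device with a gentle twist in soil at least 1 cm deep. Keep the dishes in a humid box at steady temperature for the same recorded time, and rinse off all soil before opening, as a speck on the resin gel can add Pb.

If you have spare devices, put two well apart in each dish. Pairs that agree while dishes differ point to soil or moisture, whereas disagreement within pairs suggests contact or Pb-rich particles. If the scatter stays above about 20%, use five or six replicates and report the spread.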